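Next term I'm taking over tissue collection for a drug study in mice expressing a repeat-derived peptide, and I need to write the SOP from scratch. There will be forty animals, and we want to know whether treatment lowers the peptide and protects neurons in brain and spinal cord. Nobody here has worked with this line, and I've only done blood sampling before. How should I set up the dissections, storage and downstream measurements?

I'd perfuse each mouse with cold PBS, then fix half the tissue for histology and freeze half for biochemistry, so every animal answers both questions. First, learn perfusion from your veterinary staff and pilot everything on about three carriers and three wild types.

1. Confirm ethical approval, and ask the line's originators which regions are affected and when. Predefine your main readouts, code the samples, and balance treatment and sex across days. Six to eight mice daily is realistic for two people.
2. Keep the interval since the last dose constant. Under terminal anaesthesia, confirm loss of reflexes, take cardiac blood into EDTA, and perfuse with about 20 mL PBS at 5 mL per minute.
3. Halve the brain along the midline. Fix the same side each time, and dissect the other into cortex, hippocampus, cerebellum and brainstem. Fix the lumbar cord and freeze the cervical and thoracic cord.
4. Snap freeze in preweighed tubes, ideally within ten minutes, and store at minus 80°C with plasma aliquots and a tail sample for regenotyping.
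5. Fix in 4% paraformaldehyde for 24 hours at 4°C, sink in 30% sucrose, and freeze in OCT. Paraffin is better if a core will do the sectioning.
6. Measure the peptide by immunoassay in soluble and insoluble fractions, normalised to total protein, since a soluble decrease could reflect aggregation. Check dilution linearity and wild-type background. A dot blot is a reasonable fallback.
7. Count NeuN-positive cortical neurons and ChAT-positive motor neurons blind, in regularly spaced sections, treating the mouse as the unit. Add GFAP, Iba1 and plasma neurofilament light as supporting measures.

Compare antigen retrieval methods during the pilot, but don't depend on staining the peptide. Long proline-arginine repeats in knock-in mice can be invisible to both tag and repeat antibodies in sections, so if that's your peptide, measure it in tissue sonicated in RIPA buffer with 2% SDS. If morphology matters most, perfuse a separate group with fixative, though that costs you their biochemistry. Finally, check that the forty include vehicle-treated wild types, which you need to show that there was neuron loss to prevent.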